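A hasty reader of an RNA splicing assay may call a test sequence an enhancer because it gives more splicing at a site than a published neutral insert does. But that insert can contain an overlooked suppressing motif. Against it, inactive sequences look stimulatory and true suppressors look inactive.

Fluorescent tension sensors set a similar trap. A version missing one anchor should feel no pull, yet in tissue it can read higher than the complete sensor, possibly because its shape changes. Subtracting it gives negative tension. In each case the chosen zero has an effect of its own, which shifts every comparison.

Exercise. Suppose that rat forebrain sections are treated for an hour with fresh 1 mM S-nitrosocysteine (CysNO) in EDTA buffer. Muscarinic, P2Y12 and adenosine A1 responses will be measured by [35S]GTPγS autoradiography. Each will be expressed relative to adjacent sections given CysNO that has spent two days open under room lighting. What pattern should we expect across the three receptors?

Solution. The old stock corresponds to the suppressing insert and the truncated sensor. The analogy cannot supply the direction, but this stock is known to nearly abolish receptor responses, probably through unidentified breakdown products. Suppose that this extends to A1, which still needs checking, so that every ratio has a tiny denominator. The real muscarinic enhancement will be exaggerated, the barely affected A1 response will look enhanced, and P2Y12 inhibition will be hidden or reversed. A selective donor could pass for a general stimulant.

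Aged donor is not automatically inert, and belongs in the design as its own treatment. Add untreated and pH-matched vehicle sections, measure basal binding in every group, and calculate 100 × (treated agonist − treated basal) / (untreated agonist − untreated basal). Establish specificity by repeating with fresh S-nitrosoglutathione and by adding 1 mM dithiothreitol during labelling, which should erase the fresh-donor effects.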